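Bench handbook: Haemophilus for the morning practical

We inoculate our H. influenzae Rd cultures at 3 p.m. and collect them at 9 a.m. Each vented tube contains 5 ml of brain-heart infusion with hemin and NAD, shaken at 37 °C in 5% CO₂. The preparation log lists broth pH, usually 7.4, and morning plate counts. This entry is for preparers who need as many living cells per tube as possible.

1. Adjust cooled, autoclaved broth to pH 9.0 with NaOH, filter-sterilize, and supplement just before use. Growth acidifies broth, and this start can roughly quadruple morning survivors.
2. Inoculate pH 7.5 and 8.5 tubes equally alongside it, on three days, because 9.0 is not a proven optimum.
3. Plate at 18 hours and keep the pH giving most CFU/ml (colonies × dilution factor ÷ ml plated). Optical density would include dead cells.
4. Leave out ornithine, because strains that decarboxylate it make the broth alkaline themselves and may die.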